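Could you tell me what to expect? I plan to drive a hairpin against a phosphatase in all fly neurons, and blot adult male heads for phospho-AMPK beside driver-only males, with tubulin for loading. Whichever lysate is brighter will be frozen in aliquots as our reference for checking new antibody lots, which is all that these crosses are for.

Expect the hairpin flies to be brighter, quite possibly twofold or more. Your control lacks the whole construct, which would ordinarily worry me, because its general effects get attributed to its target. Some fluorescent protease probes, for instance, label serum albumin even without their reactive group, inflating apparent protease activity. Neuronal hairpins can likewise raise head phospho-AMPK without any fly target, so claims about a gene need a driven non-targeting hairpin for comparison.

That error requires an attribution, however, and you are making none. Phospho-AMPK serves equally well for checking antibodies whatever caused it to rise. Run your two genotypes on one gel as planned, and freeze the brighter lysate.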